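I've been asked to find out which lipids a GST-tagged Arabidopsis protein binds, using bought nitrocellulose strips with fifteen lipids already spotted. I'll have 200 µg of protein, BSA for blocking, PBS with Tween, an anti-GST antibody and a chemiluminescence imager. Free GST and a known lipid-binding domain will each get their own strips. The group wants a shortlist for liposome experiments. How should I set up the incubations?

The obvious worry is that the tag will stick to something, but the free GST strips will show that.

What I keep returning to is that a surface gets coated, and a probe has to find something tiny on it. Binding only reports sites that can be reached, so a preparation step that covers them makes a plentiful target look scarce. Brain histologists meet this with neuronal nitric oxide synthase: routine fixation leaves many cells that contain the enzyme unstained, probably by hiding the antibody's site.

My tiny targets are lipid head groups, and BSA is much bigger. If it arrives first, it may cover them, and real ligands would drop off my shortlist. That explanation is unproven, but on hand-spotted PVDF, blocking first can weaken or erase binding signals. For bought nitrocellulose it's only a suspicion, so I need to try both orders.

I'll make fresh 3% BSA in PBS with 0.1% Tween 20, mix in the protein at 2 µg/mL, and put a dry strip straight in, so that blocking and binding happen together. Its twin will be blocked for an hour beforehand. Both get 1.5 hours with protein at room temperature, four ten-minute washes and one shared exposure, with the controls treated likewise. If the combined bath reveals extra spots that GST alone doesn't give, I'll use it for the shortlist.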